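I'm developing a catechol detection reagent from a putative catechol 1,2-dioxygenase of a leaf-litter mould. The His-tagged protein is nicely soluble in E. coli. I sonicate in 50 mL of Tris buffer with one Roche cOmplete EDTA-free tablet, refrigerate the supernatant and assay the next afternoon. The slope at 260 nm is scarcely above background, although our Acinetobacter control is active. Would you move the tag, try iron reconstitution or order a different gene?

I would postpone all three and test your tablet. That inhibitor mixture can nearly eliminate the activity of a yeast catechol 1,2-dioxygenase, leaving well under a tenth. Whether mould enzymes respond likewise is uncertain, as the evidence covers one yeast protein. Your Acinetobacter control cannot answer that, because it may tolerate a buffer that yours does not. The overnight wait could be halving your signal as well.

1. Log the present result as "inconclusive, inhibitor interference suspected."
2. Start from a new culture and sonicate two equal portions on ice at pH 7.5. Use your current buffer for one and the same buffer minus the tablet for the other. Neither should contain EDTA.
3. Go directly from the centrifuge to the spectrophotometer. Do not freeze anything, as that can destroy activity.
4. Measure both at 260 nm in 50 mM Tris-HCl, pH 7.5, plus 0.5 mM catechol, at 20-25°C, alongside empty-vector lysate and your positive control.
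5. Take away the empty-vector rate. Multiply the remaining absorbance change per minute by the assay volume, then divide by the product of 16.8, the path length in cm and the sample volume. This gives U/mL.
6. Bring some tablet-free lysate to the equivalent of one tablet per 50 mL. Match your original exposure time, and keep an untreated aliquot beside it so that ageing is not mistaken for inhibition. Assay both.

If the enzyme works without the tablet and falters once it is added, keep your gene. For the reagent, purify promptly on a metal-affinity column, desalt and store at 4°C, where purified enzyme may last for weeks. Check any formulation containing nickel, zinc or polyethylene glycol, since these can also inhibit.

If even fresh, tablet-free lysate fails, move on to iron, the tag and other substrates.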